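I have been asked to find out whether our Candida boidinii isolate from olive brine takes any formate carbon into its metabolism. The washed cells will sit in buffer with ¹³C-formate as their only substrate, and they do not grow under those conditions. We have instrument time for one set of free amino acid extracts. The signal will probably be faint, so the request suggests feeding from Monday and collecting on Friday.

I will move the harvest to Tuesday, at about 24 hours, or earlier if formate readings at each feed show consumption dropping sharply. Formate supplies little energy, so resting cells probably starve despite refeeding. Their free amino acids keep turning over, and unlabelled carbon from old biomass can then replace the label. By Friday, real assimilation could look like none. The timing rests on limited evidence from Komagataella phaffii, so I will freeze a late extract to check for a decline in our isolate when the instrument is next free.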